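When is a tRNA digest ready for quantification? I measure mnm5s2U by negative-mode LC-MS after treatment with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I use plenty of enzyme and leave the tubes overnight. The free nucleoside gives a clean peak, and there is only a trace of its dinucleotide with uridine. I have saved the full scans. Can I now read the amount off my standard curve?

**Best answer:** Look near m/z 456.1 first. With that cocktail, breaking down the dinucleotide apparently yields both free mnm5s2U and an unidentified species 154 Da heavier. Your digest can therefore look finished while some of the modification sits at a mass you never extracted. Good recovery of added nucleoside would not settle this, since the spike is already free.

Plot 456.1 ± 0.2 over the whole gradient, alongside 302.081 for the nucleoside and 608.106 for the dinucleotide. Refine the window around any candidate, check its isotopes and modified-base fragments, and make sure the enzymes alone don't give it.

The amount you want is the sum of three terms, each a peak area divided by that form's response factor. Your curve provides just one factor, so borrowing it for the others is semiquantitative.

Support for this comes from a single lab and is qualitative, so try different enzyme loads and times to see whether your sum is stable. Use the curve alone if both extra peaks are negligible. If they are sizable and uncalibrated, present your number as a minimum.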